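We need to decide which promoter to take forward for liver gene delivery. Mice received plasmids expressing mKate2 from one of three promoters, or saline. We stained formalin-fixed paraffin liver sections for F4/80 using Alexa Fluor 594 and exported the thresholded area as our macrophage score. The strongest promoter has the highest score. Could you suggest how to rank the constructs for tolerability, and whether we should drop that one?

Ranking these scores could eliminate your best promoter simply for making the most reporter. mKate2 can remain fluorescent in formalin-fixed, paraffin-embedded tissue after dewaxing, and it appears through the same Texas Red filters as Alexa Fluor 594. Your score would then equal macrophage area plus above-threshold reporter area, less any overlap. Hepatocytes are large and abundant, so the excess could exceed the true macrophage area. It would also rise with expression, imitating inflammation, while saline controls would look reassuringly clean.

I would rebuild the ranking as follows.

1. Overlay the threshold masks on the original images. Filled polygonal hepatocytes suggest reporter signal, whereas resident macrophages are smaller, irregular cells along the sinusoids.
2. Take a spare section from each construct group, dewax it, rehydrate it and apply DAPI without antibodies. Capture every channel you might use.
3. Compare these with reporter-negative liver under the same processing, exposure and display conditions. An empty plasmid delivered the same way is ideal, because injury can change autofluorescence. Additional red hepatocytes indicate persisting mKate2. Persistence is supported only qualitatively, in mouse airway, and heat retrieval may lessen it, so also carry a pair through any retrieval you used.
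4. Unless those slides show that the red channel is clear, stain fresh sections for F4/80 with Alexa Fluor 647 and excite near 640 nm. This is the step that repairs the measurement. A higher threshold cannot sort equally bright signals, and cutting hepatocytes out of the images risks losing the macrophages against them.
5. Establish a common threshold from the controls. Confirm that antibody-free liver from the strongest promoter gives nearly zero area in the new channel, and that staining is specific in reporter-negative liver.
6. Average the new fields within each mouse, then compare constructs with saline using mice as the replicates.

Count macrophage area against the strongest promoter only if its excess remains after this repeat.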